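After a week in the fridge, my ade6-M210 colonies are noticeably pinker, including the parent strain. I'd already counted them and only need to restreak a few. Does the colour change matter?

No, that's normal for ade6-M210. The cells accumulate red pigment as adenine runs low, and the colour commonly deepens during storage, as your parent strain shows. Your counts stand, and the colonies should restreak well after a week in the fridge.

Streak them onto YES, or your selective medium with adenine at about 225 mg/l, and grow for three days or so at 30°C. Expect the new growth to be paler when adenine is plentiful.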